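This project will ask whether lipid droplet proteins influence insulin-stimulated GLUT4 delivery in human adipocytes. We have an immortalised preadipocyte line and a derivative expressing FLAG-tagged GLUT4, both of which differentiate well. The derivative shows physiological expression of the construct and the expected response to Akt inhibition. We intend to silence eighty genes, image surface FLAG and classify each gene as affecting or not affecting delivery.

Analysis plan. Classification will wait until the derivative has shown sensitivity to knockdown, because a reporter with these credentials can still yield widespread false negatives. That evidence comes from a single mouse line, so we will test its relevance here.

Ten known regulators will be silenced in both lines, with matched depletion, and assayed at zero, submaximal and maximal insulin. Native surface GLUT4 in the original line will be stained with LM052, after we confirm that insulin increases staining and GLUT4 knockdown decreases it. If staining fails, we will use plasma membrane fractionation supported by glucose uptake. Total GLUT4 and surface transferrin receptor will be measured in both lines.

Signals will be divided by their non-targeting controls. For each cargo and dose, we will regress derivative responses on original-line responses.

The FLAG screen will proceed if its slope is close to one with scatter attributable to replicates. If only transferrin receptor agrees, we will screen endogenous GLUT4 instead. If neither agrees, we will review transfection and noise. Priority negatives will be described as "reporter unaffected" until repeated in the original line.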